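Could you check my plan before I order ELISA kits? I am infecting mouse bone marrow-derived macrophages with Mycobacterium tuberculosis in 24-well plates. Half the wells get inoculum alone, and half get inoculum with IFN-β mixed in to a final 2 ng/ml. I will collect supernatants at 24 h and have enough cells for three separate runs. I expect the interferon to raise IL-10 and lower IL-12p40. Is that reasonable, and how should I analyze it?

Your prediction is reasonable, and the two groups you describe will test it. The expectation of lower IL-12p40 fails when macrophages meet IFN-β about 8–12 h before the bacteria, because IL-12p40 and TNF-α can then increase even as IL-10 rises. Your IFN-β is in the inoculum, so the cells meet both together. Go ahead as planned.

1. Infect both groups from the same bacterial suspension, and keep a few uninfected wells for background.
2. Harvest everything at 24 h, and assay IL-12p40 and IL-10. Add TNF-α and IL-1β if you can, expecting both to fall.
3. Choose dilutions that keep both groups on the standard curve, allowing for treated wells to lose roughly two thirds of their p40.
4. Within each run, divide the mean concentration in treated infected wells by the mean in untreated infected wells.
5. Report the three ratios with their geometric mean and its confidence interval.

A p40 ratio reliably below one can be read as suppression. State in your conclusion that IFN-β was added at infection.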